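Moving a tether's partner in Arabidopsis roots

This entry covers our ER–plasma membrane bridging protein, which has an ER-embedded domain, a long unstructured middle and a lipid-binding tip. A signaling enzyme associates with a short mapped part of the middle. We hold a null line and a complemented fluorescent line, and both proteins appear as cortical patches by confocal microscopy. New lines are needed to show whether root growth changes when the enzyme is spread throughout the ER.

1. Start by transplanting the enzyme-binding part onto a well-behaved ER protein. Just removing the tip frees a long linker, and in yeast Ist2 this causes mislocalization and apparent aggregation. A root phenotype could then come from losing functional protein.
2. Make several versions with cytosolic spacers, because the transplant is untested and sites close to the ER can recruit poorly.
3. Include a tipless construct and one with a substitute plasma membrane anchor. Rescue by the substitute would suggest that both ends need attachment, but that line will still tether.
4. Transform the null line, since native protein might mask faults by dimerizing.
5. Image beside the complemented line and an ER marker, expecting a nuclear outline. Published experience is mixed and the warning comes from one yeast protein, so this is where you check whether ours tolerates a free end.
6. Redesign if faint signal or stray spots recur, as low-expressing lines may be no better.
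7. Confirm enzyme recruitment against a binding-site mutant before measuring roots, because correct targeting does not ensure binding.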